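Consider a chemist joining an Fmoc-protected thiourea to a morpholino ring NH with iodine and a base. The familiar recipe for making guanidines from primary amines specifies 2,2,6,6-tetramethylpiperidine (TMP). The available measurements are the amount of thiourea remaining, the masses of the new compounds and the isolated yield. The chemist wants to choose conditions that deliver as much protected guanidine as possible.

Activation produces a carbodiimide, so yield depends on what captures it. Hindered TMP still has an NH and rivals the morpholino, giving major side products, with the adduct at thiourea + 107.16 Da. Lowering its concentration leaves that pathway open. Closing it requires a base without an NH, mild enough to spare Fmoc. N-ethylmorpholine meets both conditions, and a large excess increases yield. Therefore, combine amine, iodine, N-ethylmorpholine and thiourea, in that order, in dry dichloromethane. The best loading is unsettled, so begin at 10–20 equivalents and find where yield stops rising.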